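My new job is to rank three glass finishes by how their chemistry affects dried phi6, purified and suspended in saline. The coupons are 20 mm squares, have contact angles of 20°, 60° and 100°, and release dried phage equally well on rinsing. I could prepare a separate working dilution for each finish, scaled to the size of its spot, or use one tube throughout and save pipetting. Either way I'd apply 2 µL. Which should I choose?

Most people would ask about unequal recovery, but these finishes all rinse off equally well. What catches my attention is that the things being compared also shape the sample placed on them. When the same amount is packed into a small patch or thinned across a large one, a supposedly constant input has become a second variable.

With one tube, I'd have the same phage count on about 12, 5 and 2.5 mm². Denser deposits are known to remain infectious longer on glass and coated glass. The most repellent finish would tend to look worst for hygiene even if all three were chemically inert, and I might send the developers after the wrong formulation.

Separate dilutions win, because the quantity to hold constant is infectious units per wetted area. The same dose and volume confined to the same marked area would be better still, if the liquid stayed put. With free drops, I'll measure footprints from scaled photographs and calculate concentration as target density × footprint / volume. For 10⁴ units/mm², the estimates give 6 × 10⁴, 2.5 × 10⁴ and 1.25 × 10⁴ units/µL, from most wettable to least. I'll confirm that each starts several logs above detection and report total doses and drying times, since those will differ. Each finish also gets a tenfold lower density, so I can see whether all three fall on one curve of survival against density.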